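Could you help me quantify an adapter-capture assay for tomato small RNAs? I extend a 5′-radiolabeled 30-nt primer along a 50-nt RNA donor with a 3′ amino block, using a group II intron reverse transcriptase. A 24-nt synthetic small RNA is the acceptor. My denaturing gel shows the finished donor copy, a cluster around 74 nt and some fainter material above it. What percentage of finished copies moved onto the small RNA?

Find out what those bands contain before counting them. This enzyme can jump to another donor, internally or at its blocked end, and free primer may start directly at a donor end, giving about 80 nt here. Your cluster could therefore include cDNAs with no small RNA sequence.

1. Run no-acceptor and primer-plus-acceptor lanes, inspecting 74 nt as well as 100 nt. Check annealing on a native gel.
2. Measure U, the finished donor copy, including its slightly longer non-templated band.
3. Divide everything longer into regions and measure each intensity, I, without length correction.
4. Excise and sequence each region, using amplification that does not require acceptor sequence. About 100 independent reads each give fractions within roughly ten percentage points.
5. Among all reads in a region, find c, the fraction starting with a properly primed, complete donor copy, and a, the fraction where such a copy continues into acceptor.
6. Report 100 × Σ(I × a) / [U + Σ(I × c)].

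This weighting is unvalidated and sensitive to amplification bias, so check that the inferred donor-derived signal roughly matches your no-acceptor lane. Until you sequence, the longer-product fraction is only an upper bound.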